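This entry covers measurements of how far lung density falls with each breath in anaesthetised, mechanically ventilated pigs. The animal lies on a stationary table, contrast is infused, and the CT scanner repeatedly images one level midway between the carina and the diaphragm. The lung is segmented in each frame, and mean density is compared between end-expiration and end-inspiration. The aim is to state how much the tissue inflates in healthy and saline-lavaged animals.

A hasty result would present the fall as the change in one piece of tissue, although inspiration moves lung caudally through the plane. In this preparation, density rises cranially by roughly 3 HU per millimetre, so incoming tissue probably hides part of the fall. That figure covers healthy and lavaged pigs together, at PEEP 5–12 cmH2O and tidal volumes of 7–15 mL/kg. Results differ between labs, so run these steps even if your setup matches.

1. In a few animals, acquire three adjacent 5 mm slices simultaneously during ventilation, centred on your usual level. The outer slices show what lies on either side of your plane.
2. Use your normal contrast protocol and segmentation. The gradient is reportedly missing from non-contrast breath-hold scans of pigs with oleic acid injury, so another protocol may not represent yours.
3. Compare mean density across the slices, keeping breath phases and injury groups apart. Pooling could conceal differences in the profile.
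4. Follow a landmark, such as a vessel branch, to confirm caudal movement on inspiration. The direction of bias depends on both the profile and the movement.
5. Leave the fall uncorrected. A few millimetres of travel would account for about 5–15 HU, but subtracting gradient times displacement has not been shown to recover the tissue's own change.
6. Do not treat the slice as the whole lung, because this check concerns only motion. Expect its fall to be some tens of HU smaller than that between whole-lung breath holds. Much of that gap could have other causes, so never use it as a correction.
7. Report the result as a change in a fixed plane. A flat profile implies little motion bias, and density that falls cranially may exaggerate the fall. Add "probably conservative" only when density rises cranially and your landmark moves caudally.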